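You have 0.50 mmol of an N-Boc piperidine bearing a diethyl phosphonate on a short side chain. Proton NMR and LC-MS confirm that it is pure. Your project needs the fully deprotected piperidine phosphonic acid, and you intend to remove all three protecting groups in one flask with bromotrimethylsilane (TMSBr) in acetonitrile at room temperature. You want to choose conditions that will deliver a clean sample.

**1. Is a base-free reaction sure to leave the nitrogen untouched?**

No. Cleavage releases 1.0 mmol of ethyl bromide, and there may be too little acid to keep the exposed piperidine protonated. N-ethylation can follow at room temperature, and evaporation cannot undo it.

**2. What should go into the flask?**

Use 3-mercaptopropyl silica together with triethylamine to trap the bromide, since base alone could increase alkylation. For the whole batch, three equivalents of thiol at 1.2 mmol/g require 0.50 × 3 ÷ 1.2 = 1.25 g. Slurry this with substrate and 1.5 mmol of triethylamine in dry acetonitrile under nitrogen. Add 4.0 mmol of TMSBr at 0 °C, then stir at room temperature until LC-MS shows completion. Filter, evaporate, hydrolyze in aqueous methanol and desalt. These amounts are provisional, so test a fraction first.

**3. How would you identify an impurity 28 mass units heavier?**

Examine the desalted sample, because triethylammonium imitates an N-ethyl group. N-ethyl methylene protons appear near 3.2 ppm, and those of leftover monoester appear near 3.9 ppm.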